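Dear student,

You might think a fluorescent sensor ruined if it stays dark when offered its target peptide. Yet when one mounted in positively charged fibres does this after being reset in low salt, its binding pocket has probably just stuck to the fibre. High salt during resetting preserves the response.

Likewise, you might blame a photoacoustic scanner when indocyanine green shows a shifted spectrum in narrow plastic tubing. The dye has probably gathered on the wall. In both cases, something meant only to hold the experiment seems to join in. Now consider your plan.

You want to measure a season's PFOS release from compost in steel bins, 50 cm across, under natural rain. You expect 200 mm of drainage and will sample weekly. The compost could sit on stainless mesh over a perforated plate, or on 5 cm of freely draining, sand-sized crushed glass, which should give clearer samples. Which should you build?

The second design sends a trace compound through a great deal of extra surface. Whatever lingers there is missing from the liquid, so the glass, like the fibres and tubing, could mislead you, making the compost seem to release little.

The surface at issue is different, however, so don't borrow the salt remedy. In drained quartz sand, PFOS gathers where water meets air, and each centimetre postpones breakthrough by very roughly 65 mm of drainage. I suspect that glass behaves similarly, in which case your bed would need over 300 mm.

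Choose the mesh. It should avoid this storage, but is unproven, so check that PFOS and bromide emerge together at a rain-like trickle. If you add any glass, keep its delay below about 20 mm, and extract it, pore water included, when the season ends.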